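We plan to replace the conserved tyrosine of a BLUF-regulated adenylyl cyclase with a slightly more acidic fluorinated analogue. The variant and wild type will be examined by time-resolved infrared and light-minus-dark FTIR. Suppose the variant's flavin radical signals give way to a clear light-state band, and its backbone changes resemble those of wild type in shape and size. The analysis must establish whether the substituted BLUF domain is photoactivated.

Photoactivation will be assigned directly from the infrared data. We will scale the transient spectra to the initial flavin bleach, compare the position of the light-state band with that of wild type, and fit its rise. We will then overlay the backbone regions of the FTIR difference spectra, allowing for protein concentration and path length.

Acidic tyrosine analogues call for more work when the transient spectra seem to end at the anionic flavin radical and the backbone signals are weak. A variant of the cyclase OaPAC looks like that in vitro, yet has near-wild-type catalytic efficiency under continuous light. Missing signals would therefore require activity assays in darkness and sustained light before any claim of inactivity.

Here the light-state band is present and the backbone responds normally, so the conclusion rests on positive evidence. No turnover measurement is needed to answer a question about the domain's own response. We will report the BLUF domain as photoactivated and give its formation kinetics beside those of wild type.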